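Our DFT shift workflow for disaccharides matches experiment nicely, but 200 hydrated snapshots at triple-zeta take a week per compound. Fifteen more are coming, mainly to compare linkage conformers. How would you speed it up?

I'd cut the snapshot count first, because you can test that for free. Draw random subsets of 25, 50 and 75 from your finished runs and find the smallest that preserves the conformer differences, especially at the anomeric and linkage carbons. Sample within each glycosidic torsion basin, covering the hydroxymethyl rotamers, and weight by population. If 50 frames suffice, a week becomes under two days.

Next, make the water cheaper. Keep triple-zeta on the sugar, use a double-zeta basis on directly hydrogen-bonded waters, and replace the rest with point charges or a continuum. Request shieldings only for the sugar nuclei you need, and turn on density fitting if it's off.

If that's still too slow, try pcSseg-1 on the sugar, or a pure functional in place of a hybrid, refitting your scaling afterwards. Should DFT optimisation dominate the timing, try GFN2-xTB with restrained torsions instead. I'd drop explicit water only for rough screening, since continuum optimisation exaggerates intramolecular hydrogen bonds.

Validate each change on about 20 existing snapshots spanning two conformers. Constant offsets are harmless, but the differences between conformers should hold to roughly 0.3 ppm for carbon and 0.03 ppm for protons. Then fix one protocol for all fifteen, adding frames only for close calls.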